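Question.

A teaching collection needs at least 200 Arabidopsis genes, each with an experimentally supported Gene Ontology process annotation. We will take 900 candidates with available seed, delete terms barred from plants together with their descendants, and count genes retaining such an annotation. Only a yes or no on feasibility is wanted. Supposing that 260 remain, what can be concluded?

Model answer. A blanket exclusion comes before the count, and exclusions shaped by typical cases tend to remove legitimate exceptions. In the Gene Ontology, pruning beneath animal-centred headings can erase curated plant terms, such as epidermal cell fate specification. Some candidates may well lose their only qualifying annotation this way.

For that to mislead us, however, the answer must depend on the genes lost. It would if we wanted the exact total, or if the count fell short. Here we need only a minimum, and deleting annotations cannot make an unqualified gene qualify. Restoring every wrongly removed term would leave the count at 260 or raise it.

The collection is therefore feasible. Use the filter as planned, and report that at least 260 candidates meet the requirement.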